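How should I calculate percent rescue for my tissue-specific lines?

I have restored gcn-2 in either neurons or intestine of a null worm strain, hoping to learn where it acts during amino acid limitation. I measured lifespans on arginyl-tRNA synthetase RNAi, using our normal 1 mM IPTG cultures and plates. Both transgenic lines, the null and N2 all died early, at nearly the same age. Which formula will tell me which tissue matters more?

Best answer: Most people would divide each line's gain over the null by the gap between N2 and the null, but you have no gap. Severe synthetase knockdown can kill worms equally fast with or without GCN-2.

Weaken the RNAi first. Try 0.1, 0.25 and 1 mM IPTG, with plates matching cultures, and look for N2 losing around 15–20% of its empty-vector lifespan. That is only a rough guide, so confirm that the null now dies sooner. Then rerun all four strains with equally induced vector controls and calculate rescue.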